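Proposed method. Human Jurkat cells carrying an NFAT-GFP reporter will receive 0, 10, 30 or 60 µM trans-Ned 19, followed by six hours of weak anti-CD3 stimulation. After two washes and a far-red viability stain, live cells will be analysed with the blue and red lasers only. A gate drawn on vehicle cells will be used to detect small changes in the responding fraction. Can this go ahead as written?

Reviewer's comments. Most readers would worry about autofluorescent dead cells, but the viability stain takes care of those.

My concern is that the substance being titrated gives off light, and light is also the readout. Where their wavelengths overlap, background climbs with dose and is mistaken for biology. Certain plant flavonols, tested against red fluorescent parasites inside macrophages, add signal that survives washing and passes for living parasites, probably because the cells retain glowing compound.

Here, retained drug could lift nonresponding Jurkat cells above the vehicle gate. That would mimic enhanced activation or conceal mild inhibition, and neither close replicates nor a smooth dose response would expose it.

In mouse T cells, trans-Ned 19 can add GFP-channel signal even without a UV laser. For Jurkat cells on your instrument this is a suspicion, so amend the method to test it.

1. Take parental, GFP-negative Jurkat cells through every dose, with identical stimulation, washes and settings.
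2. Apply the vehicle gate to them. The fraction crossing it is each dose's false-positive rate.
3. If they don't shift, keep the common gate.
4. If they do, gate the reporter cells at each dose on the 99.5th percentile of parental cells given that concentration.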